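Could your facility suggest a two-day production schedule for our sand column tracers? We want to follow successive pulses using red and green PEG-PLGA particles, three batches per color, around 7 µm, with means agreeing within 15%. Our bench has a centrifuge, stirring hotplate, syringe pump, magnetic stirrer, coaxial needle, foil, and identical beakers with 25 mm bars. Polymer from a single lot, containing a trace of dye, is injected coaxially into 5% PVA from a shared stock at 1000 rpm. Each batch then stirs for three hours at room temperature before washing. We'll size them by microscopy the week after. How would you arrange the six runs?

The three-hour stir sets the pace. On one stirrer, three batches would take nine hours a day before counting injection and washing. Your hotplate, with the heat off, provides a second stirring position, and the pump and needle are needed only during injection, so two batches can harden at once.

The main risk to size agreement is that the two plates might mix differently at the same nominal setting, which would matter most if each color had its own plate. However, droplet size is largely established during injection and early mixing. Every batch can go through that stage on the magnetic stirrer, with the hotplate used only for the remaining solvent evaporation. Identical beakers and bars, one polymer lot and shared PVA remove the other obvious sources of variation, and a trace of dye is unlikely to change viscosity or interfacial tension much. Making both colors each day keeps daily temperature differences from falling on one color alone. With those conditions matched and a 15% tolerance, sizing can wait until the following week as planned.

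Allowing about half an hour for injection and initial mixing, start the first batch at 9:00 and move it to the unheated hotplate at 9:30, still at 1000 rpm. Rinse the needle and line, then start the second at 9:45 and leave it on the magnetic stirrer. Wash the first at 12:30, and move the second to the vacated hotplate. Start the third on the magnetic stirrer at about 12:45, while the first is in the centrifuge. The second is ready to wash at 13:15 and the third at 16:15, so you should finish around 17:00. Tent each beaker loosely with foil to shade the dye while letting solvent escape.

Use that timetable on both days, running red, green, red on the first and green, red, green on the second.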